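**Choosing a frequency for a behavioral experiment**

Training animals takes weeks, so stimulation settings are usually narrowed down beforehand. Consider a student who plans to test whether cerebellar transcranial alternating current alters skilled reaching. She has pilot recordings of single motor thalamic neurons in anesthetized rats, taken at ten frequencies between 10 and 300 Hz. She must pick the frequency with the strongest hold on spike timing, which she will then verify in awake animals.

Score every cell twice at each frequency, once on its spike phases θ and once on those phases doubled: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Count it as responsive when the larger phase-locking value exceeds a conservative 4.2/√N, for N spikes. Plot both tuning curves before choosing.

Cerebellar stimulation often gathers thalamic spikes into two clusters about 180° apart, especially at the frequencies that work best. These clusters cancel in PLV1, as they do in ordinary pairwise phase consistency. A conventional ranking can therefore pass over the very frequency she is seeking.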